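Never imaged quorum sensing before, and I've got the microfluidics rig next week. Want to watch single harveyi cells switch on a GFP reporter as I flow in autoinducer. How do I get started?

Start by getting the switch working off the chip this week. You want a strain that cannot make the signal you are adding, such as a luxM luxS mutant, with GFP driven by a quorum-activated promoter such as luxC. Check that detail, because qrr reporters turn off with autoinducer. A dark background is preferable, though bioluminescence is usually faint beside GFP.

Plan on inducing with 5 µM AI-2 plus 1 µM HAI-1. HAI-1 alone may barely turn on the lux genes in young cultures of this mutant, because the empty AI-2 and CAI-1 receptors keep the pathway off, and flow will wash away the cells' own CAI-1. The response varies between labs, so check yours. Grow cells in AB medium at 30 °C with each signal, both and neither for three hours, then compare them on 1.5% agarose pads made in AB. That confirms induction and sets your exposure.

For the rig, I'd use shallow trapping chambers about 1 µm high, since harveyi swims and needs holding in one focal plane. If you only have plain channels, coat the glass with poly-L-lysine, but check that cells stay attached and divide in the salty medium. Prewarm and filter the medium to limit bubbles and clogs, load exponential cells, and begin at around 1 to 5 µL per minute, adjusting for your chip.

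Record an hour without signal, then switch to the inducing mix. Take phase and GFP images every five minutes for four hours at about ten positions, using a 60× or 100× oil objective, autofocus and the least excitation that works. Expect a gradual rise over tens of minutes to a couple of hours, as GFP has to accumulate and mature. Put a red tracer dye in the inducing medium so you know when it actually arrives, because tubing can add a long delay.

Keep one channel without autoinducer as your control. Afterwards, segment the cells with Omnipose or a similar tool and plot background-subtracted mean fluorescence per cell. If the chip misbehaves, a time lapse on a pad containing both signals will still show single cells switching on.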